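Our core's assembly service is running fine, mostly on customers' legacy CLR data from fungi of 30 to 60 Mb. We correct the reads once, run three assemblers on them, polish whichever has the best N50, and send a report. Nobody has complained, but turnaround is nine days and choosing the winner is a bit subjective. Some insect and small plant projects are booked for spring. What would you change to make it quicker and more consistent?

I'd drop the shared correction step, make Flye on raw reads the default, and replace the N50 contest with fixed acceptance criteria. Correction is often the slowest stage, and Flye and wtdbg2 don't need it. It can also skew the comparison, probably because Canu's corrected mode expects cleaner reads than some external correctors deliver. With CONSENT, Canu can look fine on a small fungus yet fragment badly and lose sequence at around 100 Mb, so your current results may not carry over to the spring projects.

The standard route would be read QC, Flye with --pacbio-raw, Arrow polishing where subread BAMs exist, short-read polishing where available, and a contamination screen. For very deep datasets, --asm-coverage 50 with a genome size saves time and memory. A fungal assembly usually takes hours, so two or three days is a reasonable turnaround target. Check the timestamps on recent jobs first, though. If most of the nine days is queueing or handoffs, automating the run and report in Snakemake or Nextflow will save more.

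N50 rewards misjoins and ignores missing sequence, so use contiguity only as a tiebreaker, measured as NG50. Reasonable starting criteria are a size within 10% of an independent estimate, BUSCO completeness above 95% with low duplication, at least 95% of read bases mapping, and no unexplained coverage breaks. With Illumina data, add Merqury completeness and a QV target near 40. Score after polishing, and adjust for lineages that naturally lack BUSCO genes. Ship whatever passes, and run Canu from raw reads on whatever fails.

Before switching, rerun five or six past projects, including an awkward one, and compare against what you delivered. Then pin the software and BUSCO database versions.

For spring, ask at intake about genome size, ploidy, inbreeding and whether individuals were pooled, and request Illumina reads for GenomeScope. Heterozygosity and repeats will matter much more, so add purge_dups when size and duplication are inflated, taking care with polyploids, where it can remove real copies. Keep wtdbg2 for large genomes when memory is tight. Pilot one public insect and one plant dataset now, and quote those jobs separately using the measured run times.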